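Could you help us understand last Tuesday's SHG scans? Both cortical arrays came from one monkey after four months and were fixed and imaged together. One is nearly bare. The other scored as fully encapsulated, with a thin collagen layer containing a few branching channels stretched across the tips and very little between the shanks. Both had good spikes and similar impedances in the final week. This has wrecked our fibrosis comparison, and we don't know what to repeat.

Don't repeat anything yet. Your "encapsulated" array is most likely wearing a piece of pia that came away at explant, and its normal collagen gives SHG just as scar does. The branching channels sound like surface vessels, and a true capsule should follow the shanks. Good spikes in the final week argue against failed penetration and, with similar impedances, suggest that both arrays sat in comparable tissue.

The other candidate is a flap of dura or fibrous membrane folded over during removal, usually thicker and denser. Real growth across the tips is least likely.

1. Reslice Tuesday's stacks into side views. A sheet tented over the tips, with torn edges or punctures and a gap behind it, indicates displaced tissue. Cuffs hugging individual tips suggest real fibrosis.
2. Trace the channels in the view facing the tips, mirror the tracing and overlay it at the array's position on a pre-insertion photograph, if you have one. Matching vessels identify original pia, though scar may coexist. Shifted or rotated overlays should fit worse.
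3. Check the explant photographs and, if available, the cortex for a matching patch of missing pia.
4. If doubt remains, photograph the sheet in place, then stain a small piece for CD31 or with H&E. A thin membrane with a flat vascular network supports pia, although scar can contain vessels too.
5. Rescore both arrays blind, counting only collagen attached around each shank. Record bridging sheets separately, as pial or unresolved, and mark obscured tips as unscorable.

Your comparison may well survive rescoring. The bare array could have left its scar behind, though, so if you kept the brain, sections of both sites stained for collagen I, GFAP and NeuN would be the stronger comparison.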